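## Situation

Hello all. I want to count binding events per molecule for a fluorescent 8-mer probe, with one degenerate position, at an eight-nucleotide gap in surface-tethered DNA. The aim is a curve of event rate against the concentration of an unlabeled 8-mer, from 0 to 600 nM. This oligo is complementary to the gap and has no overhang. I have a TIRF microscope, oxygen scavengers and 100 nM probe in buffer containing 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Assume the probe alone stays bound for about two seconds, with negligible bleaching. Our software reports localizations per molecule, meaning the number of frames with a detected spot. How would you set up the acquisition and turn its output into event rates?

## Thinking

Localizations per molecule reflect the number of events multiplied by their duration in frames. Dividing by a fixed two seconds' worth of frames gives an event count only if duration is unchanged by the competitor. Fewer arrivals and shorter visits would produce the same falling curve, and the summary output cannot separate them.

Bleaching is stated to be negligible, so it cannot shorten visits appreciably. The degenerate position may create a mixture of lifetimes, but simple blocking of the gap should reduce all probe species proportionally. Pairing between probe and competitor in solution is unlikely, since both complement the same gap.

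The remaining question is whether the competitor can evict a bound probe. The textbook expectation is no, because there is no toehold. However, an eight-base duplex that lasts only two seconds frays readily, and opening a few pairs exposes a substantial part of the site. A mismatch at the degenerate position would make this easier, while high magnesium and dextran sulfate favour association. At 600 nM, an effective displacement constant of 200,000 per molar per second would shorten visits by about a fifth. That is far above ordinary toehold-free exchange, but figures for long, stable duplexes may not apply here. Displacement is therefore a risk, not an established effect; results on it differ between laboratories, and the lifetime of the probe alone does not test it. Counting arrivals directly avoids the assumption without extra samples.

The recommended acquisition is continuous imaging at about 100 ms per frame for ten minutes per concentration, with oxygen scavengers, 100 nM probe and constant illumination. Frame-by-frame localizations or raw movies should be exported, and consecutive detections at each DNA position merged into one event, bridging single missed frames. Positions should be fixed from the zero-competitor movie of the same field, so that fully blocked molecules count as zeros.

The rate to plot is event starts per molecule divided by total observation time. Dwell times from those same traces should be compared across concentrations, with faster frames used if visits shrink toward the detection limit.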